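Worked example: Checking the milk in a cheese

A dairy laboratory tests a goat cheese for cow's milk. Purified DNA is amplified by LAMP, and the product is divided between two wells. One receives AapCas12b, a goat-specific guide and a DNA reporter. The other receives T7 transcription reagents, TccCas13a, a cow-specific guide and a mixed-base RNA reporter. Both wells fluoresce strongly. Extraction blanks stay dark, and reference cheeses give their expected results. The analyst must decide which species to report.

Dismissing the cow signal as enzyme crosstalk would wrongly clear this cheese. That concern arises in a shared tube, where activated AapCas12b can cut mixed-base RNA reporters while sparing poly(U). Laboratories differ on whether false signals follow, so check shared mixtures with the Cas12b target alone before considering HheCas13a and poly(U).

Here, the product was divided before detection, and AapCas12b never meets the RNA reporter. No redesign or extra screen is needed. Compare each well with its controls as usual, and report both goat and cow DNA.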